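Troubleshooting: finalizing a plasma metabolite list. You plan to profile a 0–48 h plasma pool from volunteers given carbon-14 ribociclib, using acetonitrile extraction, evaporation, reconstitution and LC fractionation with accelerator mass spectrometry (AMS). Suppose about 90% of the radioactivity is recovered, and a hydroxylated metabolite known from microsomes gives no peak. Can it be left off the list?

Not yet. This unstable metabolite can circulate without showing in the profile, most likely through loss during preparation. Recovery counts only label, and the missing tenth can hide it. Split microsome-spiked plasma between one cold precipitation without evaporation and the full workup. Compare replicate metabolite-to-parent ratios on one LC-MS; a lower full-workup ratio shows loss. Try LC-MS of freshly thawed study aliquots, prepared the short way if that preserves it. Writing "absent from plasma" or blaming evaporation goes too far. Write "not detected in processed extracts", or "circulating but unquantified" if those aliquots reveal it.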